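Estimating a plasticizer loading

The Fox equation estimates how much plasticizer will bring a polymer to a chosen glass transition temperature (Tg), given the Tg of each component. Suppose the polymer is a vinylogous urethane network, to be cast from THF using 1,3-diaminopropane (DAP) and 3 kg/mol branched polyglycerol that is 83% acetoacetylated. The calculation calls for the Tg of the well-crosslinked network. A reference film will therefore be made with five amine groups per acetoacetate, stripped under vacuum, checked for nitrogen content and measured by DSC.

That reference will read too low, so the calculation will call for too little plasticizer. In this network, DAP at 2.4 or more amine groups per acetoacetate lowers Tg even after stripping, while nitrogen still looks stoichiometric.

The usual choices, 2,2′-(ethylenedioxy)bis(ethylamine) and Jeffamine D230, avoid this fall, but they give different, lower-Tg networks. Because this calculation concerns the DAP network, make both reference and product at 1.2 amine groups (0.6 DAP molecules) per acetoacetate. Strip under vacuum at 150 °C, and enter the reference's second-heating Tg, in kelvin, into the equation.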